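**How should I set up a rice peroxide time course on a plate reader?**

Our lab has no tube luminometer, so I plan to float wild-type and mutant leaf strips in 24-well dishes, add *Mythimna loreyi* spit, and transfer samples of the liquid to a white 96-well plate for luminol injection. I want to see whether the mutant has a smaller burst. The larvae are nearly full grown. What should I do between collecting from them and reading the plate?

**Best answer:** The essential step is to dialyze the spit. Crude material cuts luminol's light output even at 1:500, so both genotypes could look flat despite responding. This happens in the reaction mixture, and changing detectors will not cure it. Small molecules seem responsible, making heating or sterile filtration poor bets, while diluting also costs you elicitor.

1. Feed late-instar larvae on rice for at least three days, then collect regurgitant. Save a little crude material.
2. Clear the rest at 14,000 × g for 10 minutes at 4°C and note its volume.
3. Load it unheated into 3.5 kDa cut-off tubing. Dialyze overnight in plenty of cold water, changing the water several times.
4. Recover the liquid **inside**, note its new volume, and store aliquots at −80°C.
5. In wells without tissue, test water, crude spit and dialyzed spit at working strength, each with and without 2 µM H2O2. Read after five minutes. Recovery is (spiked sample − unspiked sample) / (spiked water − unspiked water). If the dialyzed material falls well short of one, dialyze longer and make your standards in that preparation.
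6. Dose rested strips at 1:100, allowing for swelling: volume to add = (assay volume / 100) × (recovered volume / starting volume). Confirm that wild-type tissue responds, and include water controls for both genotypes.
7. Sample before dosing and at roughly one, three and five hours. Convert counts with an H2O2 standard curve, subtract each starting value, and compare the genotypes' rises over their controls.

The cut-off, dose and timing have worked in rice, while the handling details are sensible defaults. The inhibitor is unidentified and the evidence comes from tube readings, so run step 5 with your own plates and reagents. Dialysis can also remove fatty acid conjugates and short peptides, which means your comparison concerns the larger elicitors.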